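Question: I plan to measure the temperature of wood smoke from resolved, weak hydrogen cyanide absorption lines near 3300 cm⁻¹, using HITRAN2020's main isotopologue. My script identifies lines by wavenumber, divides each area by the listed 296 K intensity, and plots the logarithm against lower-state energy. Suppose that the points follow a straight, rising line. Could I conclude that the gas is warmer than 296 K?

Best answer: Whenever measurements are paired with catalogue entries, ask what establishes the pairing, because a faulty identifier attaches good numbers to the wrong observation. This particular list has many incorrect P/Q/R letters, which spoil analyses that match or group by upper state.

To do harm, however, the letter or the upper J derived from it must enter the calculation. Your script reads only position, intensity and lower-state energy, all of which are intact on those lines.

So yes. A rising line means that higher levels are more populated, relative to lower ones, than at 296 K. Set the slope equal to 1.4388 cm K × (1/296 K − 1/T) and solve for T.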